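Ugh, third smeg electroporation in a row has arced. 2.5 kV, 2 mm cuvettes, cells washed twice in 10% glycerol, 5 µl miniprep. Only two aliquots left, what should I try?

My best bet is leftover salt in the cells, since two washes is light for smeg, with the 5 µl of miniprep adding to it. I'd rewash one aliquot and use less DNA. Your voltage is right for those cuvettes.

Thaw the aliquot on ice, add 1 ml of ice-cold 10% glycerol, and spin at about 4,000 g for 5 minutes in the cold. Do that three times, removing all the liquid you can, then resuspend to the original volume, or at least 100 µl. Make the glycerol fresh in ultrapure water in case the old bottle is the problem. Add just 1 µl of plasmid, as 50 to 100 ng is plenty for a replicating vector. If you need more for an integrating one, desalt it on a column or drop dialyze against water for 20 minutes.

Before risking the cells, pulse the same volume of glycerol alone in a new cuvette, then glycerol plus your DNA. An arc with the first points to the solution, cuvette or machine, and an arc only with the second points to the DNA. If both pass, go ahead at 2.5 kV, 25 µF and 1,000 ohms, expecting a time constant of roughly 15 to 25 ms. Use a new chilled cuvette, wipe the outside dry and tap out any bubbles, since moisture and bubbles can both cause arcs.

If it still pops, add 1 ml of 7H9 immediately, recover for 3 to 4 hours at 37°C and plate everything anyway. Arced samples sometimes give a few colonies, and you only need one correct one.

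Hold the last aliquot back until you see how that goes. After another arc, I'd wash it and dilute it twofold, or make a new batch from 100 ml at OD600 0.6 to 0.8, with four large cold washes and a final volume of 1 to 2 ml.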